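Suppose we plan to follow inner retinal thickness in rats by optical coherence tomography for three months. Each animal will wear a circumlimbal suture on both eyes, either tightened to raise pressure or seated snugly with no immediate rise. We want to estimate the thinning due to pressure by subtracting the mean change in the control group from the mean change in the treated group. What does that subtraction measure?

Each scan reflects the pressure an eye has experienced since surgery, whatever its group label. In Long Evans rats, snug sutures with no initial effect produce sustained hypertension in around half of eyes within three to five weeks, and those eyes lose ganglion cells. Assume other strains need the same care.

Let N be mean thinning at normal pressure, D the extra thinning in treated eyes, and d the extra thinning in the fraction f of controls that become hypertensive. Then:

Treated mean = N + D

Control mean = N + fd

Difference = D − fd

With f near one half, the estimate falls short by about d/2, however many rats are scanned.

We therefore need to reduce f. Very loose tying does so, but some eyes still become hypertensive. Finding those requires repeated pressure readings, since the surgical reading precedes the rise.

So tie controls with visible gaps and perform awake tonometry weekly through the final scan. Fix a criterion in advance, such as at least 80% of readings below 20 mmHg, and calculate the control mean from eyes that satisfy it.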